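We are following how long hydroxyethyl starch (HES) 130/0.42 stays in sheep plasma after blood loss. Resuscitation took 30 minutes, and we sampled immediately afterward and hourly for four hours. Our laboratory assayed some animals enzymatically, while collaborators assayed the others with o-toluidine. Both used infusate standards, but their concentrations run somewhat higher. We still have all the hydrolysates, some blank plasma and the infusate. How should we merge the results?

Most people would first scale the two sets to match at the earliest sample, reasoning that the starch is still fresh. However, it has been cleaved and cleared for half an hour, leaving a larger share of substituted glucose units. The enzymatic assay misses those units, whereas o-toluidine detects them. Matching the first samples would disguise polymer change as a laboratory offset.

Run both assays on every saved hydrolysate, with identically prepared infusate standards, and pool only the o-toluidine concentrations, including the earliest.

To test for a true laboratory offset, add infusate to ice-cold blank plasma and process it without delay. Agreement there, alongside disagreement in treated sheep, supports a change in the starch.

Next, calculate substitution as 1 − unsubstituted glucose/total glucose. Compare infusate with the first sample, then separately compare that sample with later ones.

Your working expectation should be that most of the shift precedes the first draw, with o-toluidine about 15–30% higher from then through hour four. This comes from limited pig evidence, so let your paired readings establish the size in sheep.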